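An organoid grower would naturally assume that a treatment can go into the first medium after splitting. Yet newly broken mouse gut fragments establish poorly in a dose of interferon gamma that recovered fragments tolerate. Nobody knows the mechanism, but the general point is that handling changes how cells receive whatever comes next.

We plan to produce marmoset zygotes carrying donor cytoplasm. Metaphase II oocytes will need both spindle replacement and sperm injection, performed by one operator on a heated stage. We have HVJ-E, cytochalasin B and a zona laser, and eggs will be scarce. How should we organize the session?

Two interventions fall close together, so the first may alter the response to the second. Transfer resembles splitting, and sperm resembles the treatment, so transferring first could waste sound eggs. Unlike organoids, however, eggs may get worse with rest. Mouse oocytes can be activated by transfer even with HVJ-E, and resume meiosis while awaiting sperm. Injecting first can avoid this, but reports conflict, and the benefit in marmosets needs testing.

1. Divide sibling oocytes among injection-first, transfer-first and injection-only groups.
2. For injection-first eggs, inject away from the spindle and move immediately into cytochalasin B. Pilot the mouse conditions of 2.5 µM for 5–10 minutes.
3. Exchange spindles, fuse without delay, and wash thoroughly.
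4. Stain a few transfer-first eggs for anaphase just before injection.
5. Choose the order by the proportion forming two pronuclei and a second polar body.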